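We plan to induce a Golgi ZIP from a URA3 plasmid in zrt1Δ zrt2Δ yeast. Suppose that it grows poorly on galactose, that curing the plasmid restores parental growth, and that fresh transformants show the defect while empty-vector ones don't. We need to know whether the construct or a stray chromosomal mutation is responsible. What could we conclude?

Poor growth caused by an intracellular transporter is usually hard to read, because one compartment's loss is another's gain, and either can be harmful. Even in your zinc-poor host, a Golgi ZIP may inhibit growth, probably by raising cytosolic zinc too far. If you were asking why the cells suffer, rescue by the cell-penetrating chelator TPEN would say more than worsening on zinc.

Your question, though, is which DNA carries the trait. Cytosolic excess, Golgi depletion and expression burden would all leave with the plasmid and return with it. A chance chromosomal defect would persist after curing and wouldn't recur across fresh transformants. Zinc overload may well be occurring, but it can't change that answer. You could conclude that the construct causes the defect, with no further plates.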